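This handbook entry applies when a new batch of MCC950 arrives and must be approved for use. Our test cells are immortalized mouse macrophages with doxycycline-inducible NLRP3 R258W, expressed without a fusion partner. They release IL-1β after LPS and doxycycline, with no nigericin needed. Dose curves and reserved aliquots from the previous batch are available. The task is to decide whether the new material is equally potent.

1. Check the construct map. Trigger-free signaling can come with MCC950 resistance when an attached scaffold forces NLRP3 into clusters, probably loosening its closed conformation. This protein has no fusion partner. Its activity comes from R258W, which remains sensitive, so a standard titration is appropriate.

2. Prepare both batches across 0.1–10 µM with matched vehicle. Running them on one plate keeps daily variation out of the comparison.

3. Add the drug 30 minutes before LPS and doxycycline, so that it is present as the protein appears. Leave some wells uninduced to establish background.

4. Collect supernatants after about 11 hours and measure IL-1β. Report 100 × treated/vehicle to put both batches on the same scale.

5. Approve the batch if both curves fall with dose and agree within normal replicate variation. Extend the dilutions downward if every dose inhibits fully, because saturation hides potency differences.

6. Treat a flat curve as a reagent or assay fault. If only the new batch fails, remake its solution and retest before rejecting it. If both fail, check the dilutions and cell identity.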